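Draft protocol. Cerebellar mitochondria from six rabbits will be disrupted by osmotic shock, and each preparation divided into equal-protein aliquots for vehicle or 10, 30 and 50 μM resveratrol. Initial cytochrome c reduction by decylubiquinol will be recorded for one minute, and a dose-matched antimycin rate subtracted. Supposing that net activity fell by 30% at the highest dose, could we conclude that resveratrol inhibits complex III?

Comments. Differences in mitochondrial content need not concern us, since doses are compared on equal aliquots of one preparation.

The weak point is inferring catalysis from a remainder when the treatment is redox-active. A rival path for electrons may contribute little while an enzyme is using the substrates and more once it is blocked, making the deduction too large.

Resveratrol probably supplies such a path. The whole 30% could come from a faster antimycin cuvette with the total unchanged, so inhibition would remain unproven despite the matched blanks. Add these steps:

1. Plot total, insensitive and net rates against dose in the same absolute units.
2. Calculate changes from each rabbit's vehicle, with confidence intervals. Do not read a wide interval as no change.
3. Take a lower total with stable background as support for inhibition.
4. If the background rises, say how much of the loss it explains, and check oxygen consumption before attributing any to the enzyme.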